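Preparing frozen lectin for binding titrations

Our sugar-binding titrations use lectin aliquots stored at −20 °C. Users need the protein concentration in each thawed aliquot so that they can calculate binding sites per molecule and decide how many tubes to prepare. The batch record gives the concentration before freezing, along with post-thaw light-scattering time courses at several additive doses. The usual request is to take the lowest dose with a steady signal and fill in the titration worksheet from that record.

Leave the concentration blank until you have measured soluble recovery. A steady signal can come from aggregates that formed before recording and then stopped growing. If half the lectin is unavailable, using the original concentration will roughly halve the apparent number of sites.

1. Freeze a wide dose series and reserve a never-frozen control. Take sugars, polyols or cyclodextrin from well below 1 mM to tens or hundreds of millimolar, because preventing precipitation can take far more additive than arresting growth. Keep polysorbate 80 near 0.2–0.8 mM. Low doses help some proteins, so dose alone settles nothing.

2. Thaw, centrifuge and read the supernatant's protein absorbance, A. With A₀ from the control, the precipitated fraction is 1 − A/A₀. This is the deciding step: choose the additive and dose that bring loss to zero, whatever the scattering ranking. The soluble concentration is the original concentration multiplied by A/A₀. Record the spin conditions, since a benchtop centrifuge may clear less than an ultracentrifuge.

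3. Use the time courses only to screen aggregate growth. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the additive-free rate, L the dose and h the steepness. L₅₀ halves the rate and is not a storage dose. Be especially wary if it is submillimolar.

4. Examine hydrodynamic radii from the first reading, because a stationary population near a micron reveals earlier aggregation. Avoid relying on number-weighted plots, which favor small particles even after heavy precipitation.

5. Check the soluble lectin by sedimentation velocity, calorimetry or circular dichroism. Small associates may have replaced the native oligomer, and a missing melting transition means folded protein has been lost.

Use the measured concentration for the worksheet and tube count. Confirm binding against never-frozen lectin in the same final buffer, since solubility does not establish activity and sugar additives may compete for sites. Repeat the procedure for each new protein or stress.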